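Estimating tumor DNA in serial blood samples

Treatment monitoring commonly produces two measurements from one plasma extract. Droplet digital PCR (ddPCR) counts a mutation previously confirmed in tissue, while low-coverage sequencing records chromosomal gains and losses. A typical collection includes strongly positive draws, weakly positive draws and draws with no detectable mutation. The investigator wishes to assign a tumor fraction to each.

The negative results each rest on a single locus, so the ddPCR detection limit places no ceiling on tumor fraction. Copy number estimates need their own check. ichorCNA may plateau near 5% despite 6× coverage and low-purity initialization, yet in many datasets it falls below 3% or reaches zero in tumor-containing plasma. Establish the local floor by identically processing healthy samples withheld from the normal panel and independently verified low-burden patient samples. Report plateau values as unquantifiable, and regard values well above the floor as plausibly real, checking them against matched tissue.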